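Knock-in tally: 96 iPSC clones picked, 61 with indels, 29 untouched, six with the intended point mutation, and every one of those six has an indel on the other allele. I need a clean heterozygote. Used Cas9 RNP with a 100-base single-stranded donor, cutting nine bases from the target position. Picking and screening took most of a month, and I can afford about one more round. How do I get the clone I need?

Repeat with two donors, so that both alleles can be repaired and protected from recutting.

1. Mix mutant and wild-type donors 1:1, both carrying the same silent PAM-blocking or seed change. At nine bases, a mutant blocking donor alone can also give heterozygotes through partial incorporation, so favor it about 3:1 if you keep this guide.
2. Check the pool by amplicon sequencing before picking, and freeze some.
3. Sequence clones, then exclude hidden deletions by long PCR and copy number testing.

In parallel, retarget one of your six with an indel-specific guide and wild-type donor, provided the guide spares the mutant allele. This is the better route if silent changes are unacceptable. For a transition without nearby bystander bases, base editing is another good option.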